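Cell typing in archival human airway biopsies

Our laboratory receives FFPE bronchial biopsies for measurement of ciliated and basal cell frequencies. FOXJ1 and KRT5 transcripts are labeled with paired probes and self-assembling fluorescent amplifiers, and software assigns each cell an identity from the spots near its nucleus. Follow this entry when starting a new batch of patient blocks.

1. Make 6 nM of each hairpin your starting condition for HCR. The conventional 60 nM can yield nonspecific overnight signal, which the software mistakes for transcripts.
2. Verify that choice locally, as the reported improvement is unquantified and has one source. Stain adjacent sections at 6, 20 and 60 nM alongside matching no-probe controls, and select the lowest level that still identifies visibly ciliated cells.
3. Allow 0.2 µL of each 3 µM stock per 100 µL, pooling at least five slides for reliable pipetting. Refold the hairpins separately before dilution, using 95 °C for 90 seconds and 30 minutes of dark cooling.
4. Keep amplification at 12 to 16 hours, in darkness at room temperature. Ending it early to suppress background also costs true brightness, which archival tissue cannot spare.
5. After washing, apply nuclear stain and quencher. Record a dye-free channel so that autofluorescent cells can be excluded.
6. Tally spots inside expanded nuclear boundaries and place each cutoff at the distribution's upper tail. Inspect the calls, because frequent double positives or unexpected shapes suggest misclassification.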